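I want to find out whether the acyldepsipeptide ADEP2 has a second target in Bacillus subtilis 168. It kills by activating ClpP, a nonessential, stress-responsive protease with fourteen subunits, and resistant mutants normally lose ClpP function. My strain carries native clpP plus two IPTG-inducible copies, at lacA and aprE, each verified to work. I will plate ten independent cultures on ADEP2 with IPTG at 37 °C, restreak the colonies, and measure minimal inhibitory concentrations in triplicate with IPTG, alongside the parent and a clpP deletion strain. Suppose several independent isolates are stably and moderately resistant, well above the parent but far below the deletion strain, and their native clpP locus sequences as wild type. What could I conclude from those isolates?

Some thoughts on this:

Three working copies of clpP make ordinary recessive resistance very rare, because knocking out one leaves two that still supply a lethal protease. Independent loss of all three is negligible at normal mutation rates. Loss of induction is also a poor explanation, since native clpP alone makes strain 168 sensitive, although reduced dosage could shift the inhibitory concentration somewhat. Transient stress adaptation should disappear on restreaking and would not explain stable isolates.

The copies do not act independently, however. Their products mix as fourteen-subunit barrels assemble, and activation by ADEP2 involves coordinated changes across the rings. A missense subunit that still assembles but blocks activation could disable barrels containing normal subunits. With equal expression and random mixing, one mutant copy among three leaves a fraction of two-thirds to the fourteenth power, about 0.3 percent, entirely wild type. If several bad subunits are needed to disable a barrel, more activity survives. Either way, a single mutation could give stable resistance well above the parent and below the deletion strain.

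That mutation could lie at lacA or aprE, leaving the native sequence untouched. Indeed, the added copies supply two of the three places where it could arise, and verifying them in the parent says nothing about their state after selection. Recurrence across cultures would fit this route just as well as a second target. Altered efflux, permeability or ClpP regulation could also give partial resistance without another target.

These isolates would therefore show heritable partial resistance arising outside the native clpP locus, but would not establish a second target. A dominant-negative change in an added copy is a serious possibility, although its frequency cannot be predicted confidently. Sequence both inducible cassettes in each isolate, and repeat the inhibitory measurements without IPTG, where resistance caused by an induced interfering subunit should largely collapse. Only isolates that pass both checks merit further investigation, and even those could still act through ClpP.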